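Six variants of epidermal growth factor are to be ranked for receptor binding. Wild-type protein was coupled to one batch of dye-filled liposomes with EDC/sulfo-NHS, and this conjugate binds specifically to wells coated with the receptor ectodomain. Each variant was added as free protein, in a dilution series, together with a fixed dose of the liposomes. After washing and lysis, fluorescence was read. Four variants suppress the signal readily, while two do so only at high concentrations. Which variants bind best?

The usual approach reads differences in signal as differences in binding, and its flaw appears when each variant is coupled separately. To see why, follow how the signal is made.

Fluorescence above background is proportional to the number of liposomes retained. Retention depends on binding strength and on the usable proteins per liposome, N × f, where N is the number attached and f is the fraction active and exposed. Substitutions can probably change both factors during EDC coupling, even with every lysine conserved. Variants carried on liposomes therefore need one shared attachment site.

Here, however, the variants are free in solution. Every well receives the same wild-type conjugate, so N × f is constant, and the variants act by occupying receptor. Ordinary competition analysis applies.

Subtract the signal of blocker-only wells, divide by the corrected signal without competitor, and fit y = 1/[1 + (c/IC50)^h], where c is variant concentration and h is the slope factor. Rank by IC50, lowest first, with uncertainty from replicates. The two variants needing high concentrations are the weaker competitors.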